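What does a discarded fruit fly have in common with an impossibly long fishing trip?

Geneticists who remove a transposon to make mutants often keep only lines whose PCR product shows a deletion. A line can give a normal product and still lack detectable protein, possibly through a small lesion farther away, so a real mutant is filed as normal.

Fisheries analysts often end a trip only when a vessel reports from inside a port boundary. Transmitters sometimes go quiet near shore, so a real visit is missed and two trips merge. Both rules treat the lack of a customary sign as proof that nothing happened.

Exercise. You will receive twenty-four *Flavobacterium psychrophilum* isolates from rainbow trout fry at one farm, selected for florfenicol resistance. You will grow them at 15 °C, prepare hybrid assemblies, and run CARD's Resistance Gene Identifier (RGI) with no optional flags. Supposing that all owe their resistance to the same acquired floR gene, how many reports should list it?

Solution. Being listed requires a particular sign, a bitscore above a fixed cutoff, and real cases without the required sign get recorded as absent. The cutoff acts like the deletion band or the port boundary. Since these isolates share one sequence, they should pass or fail together. Expect either twenty-four or none, depending on the variant and database version. None would wrongly suggest a farm free of floR.

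That outcome is realistic, because this species can carry a full-length, 99%-identical floR that scores just under the cutoff. It is labelled Loose, and default reports omit it. Unlike a position never transmitted, however, the hit can be retrieved. Rerun with `--include_loose`, and shortlist hits with at least 80% identity and 80–120% of reference length, which are sensible but unvalidated limits. Confirm that each alignment spans most of the reference, then cross-check all assemblies with ResFinder before calling any isolate negative.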